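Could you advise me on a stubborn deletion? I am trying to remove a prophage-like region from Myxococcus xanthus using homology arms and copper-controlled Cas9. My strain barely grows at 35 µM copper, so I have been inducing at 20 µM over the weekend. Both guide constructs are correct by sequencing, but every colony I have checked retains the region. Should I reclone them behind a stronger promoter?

Change the induction first, because your guides may be starved of Cas9. Your 35 µM limit applies to sustained expression, and cells can outlast a much higher dose for one generation. Wash an uninduced culture into fresh medium containing 175 µM copper, leaving out any antibiotic whose marker repair removes. After four hours, plate in soft agar with no added copper, and screen five to seven days later. This approach has only modest evidence behind it, so repeat your weekend condition in parallel and compare confirmed deletions before abandoning either guide.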